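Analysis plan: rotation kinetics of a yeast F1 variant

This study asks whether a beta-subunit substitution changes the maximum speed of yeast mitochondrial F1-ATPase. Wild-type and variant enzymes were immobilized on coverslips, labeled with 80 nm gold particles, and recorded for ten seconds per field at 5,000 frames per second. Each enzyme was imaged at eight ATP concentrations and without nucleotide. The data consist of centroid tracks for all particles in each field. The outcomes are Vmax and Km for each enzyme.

Both inclusion and speed will be determined from directional power spectra, with no requirement for a visible ring. Many working motors produce blob-shaped tracks, and those that draw clear circles can be disproportionately slow. Restricting analysis to circles could lower Vmax without disturbing Km or fit quality. Extending angle tracking to blobs would also underestimate speed, since noise carries points across the center and turns go uncounted.

1. We will exclude particle pairs, recognized by brightness or orbit radius, and tracks that switch particles.

2. For every remaining track, including controls, we will compute the two-sided power spectrum of z = x + iy, giving forward power F(f) and reverse power R(f). Nonrotational noise contributes equally to both on average.

3. The directional score will be sum(F − R)/sum(F + R). Sums will begin at 10 Hz or 5% of the typical rotation rate, whichever is lower, and end at 2,500 Hz.

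4. For pausing particles, a robust piecewise fit to the angle trace will identify the longest stretch above one-third of maximum speed.

5. Speed will be the center of a Gaussian fitted to F − R for the spinning stretch.

6. Initial acceptance will require scores of at least 0.15 overall and 0.2 while spinning, and a Gaussian area of at least 80% of the difference spectrum's area.

7. We will plot score against apparent angular speed, expecting symmetric controls and a one-sided tail with ATP. Thresholds will be tightened until almost no controls pass, and mirrored thresholds will estimate false positives.

8. Mean accepted speeds will be fitted to v = Vmax[ATP]/(Km + [ATP]) for each enzyme.

Because the size of the selection bias is poorly established, we will check it in both enzymes. Clean particles will be those with at most 2% of points within one-third of the fitted orbit radius. Comparing angular and spectral speeds on these will test the estimator. Comparing their spectral speeds with those of the other rotors will test selection.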